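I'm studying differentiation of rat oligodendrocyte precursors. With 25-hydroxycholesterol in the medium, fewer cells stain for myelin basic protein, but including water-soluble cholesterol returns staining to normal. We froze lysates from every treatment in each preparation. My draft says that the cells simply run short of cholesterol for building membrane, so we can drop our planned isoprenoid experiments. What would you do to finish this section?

Cholesterol given together with 25-hydroxycholesterol can restore expression of the SREBP-2 target genes that the oxysterol represses, even though textbook feedback predicts deeper repression. Your rescued cells might therefore have regained the whole pathway, isoprenoids included.

Start with those lysates, above all the combined treatment. Run qPCR for Ldlr, Hmgcs1, Fdft1 and Dhcr7 on vehicle, oxysterol, cholesterol and combination samples. Subtract the reference Ct from each target Ct to get ΔCt, then express 2^(−ΔCt) relative to vehicle from the same preparation.

If myelin staining returns while these genes remain repressed, cholesterol is probably bypassing the block. If the genes rebound, the rescue could reflect membrane supply, renewed synthesis or neutralisation of the oxysterol, and your draft should say only that cholesterol counteracted the treatment. In that event, keep the isoprenoid experiments, add a statin titration with and without mevalonate, and assay cellular cholesterol before describing a shortage.

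The rebound is known from activated human T cells and remains unexplained. Your lysates will show whether it applies to oligodendrocytes.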